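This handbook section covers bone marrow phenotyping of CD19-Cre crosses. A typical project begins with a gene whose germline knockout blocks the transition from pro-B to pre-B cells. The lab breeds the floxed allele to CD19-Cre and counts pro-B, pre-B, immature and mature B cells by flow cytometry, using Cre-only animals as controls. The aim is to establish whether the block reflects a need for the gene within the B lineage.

These counts arise from cells that keep developing while Cre accumulates, alleles recombine and old protein decays. CD19-Cre deletion is often partial in early marrow stages and more complete in mature cells. A precursor can therefore express CD19 yet cross the checkpoint with enough protein, giving normal counts for an essential gene.

1. Determine excision separately in all four populations. Use a reporter within the targeted allele or genotype sorted cells, because a reporter elsewhere may recombine at a different rate. Splenic deletion can overstate what happened in precursors.

2. Quantify the protein in deleted cells at every stage. From fluorescence intensities, compute (deleted − background) / (stage-matched control − background). Values near one mean that little has been lost, and values near zero mean that little remains. This measurement matters most, because a germline-like block is expected only when most cells lack the protein before the checkpoint.

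3. Track deleted and undeleted cells in each animal. Normal totals can conceal replacement by escapees, which shows up as a deleted fraction that drops with maturity. A climbing fraction suggests that excision continues without much cost.

4. Assay a downstream target and, where possible, an acute signalling response. These show how much function survives. Count cells separately, since other pathways may sustain them when a target declines.

5. Analyse germline-null animals in parallel, before any secondary illness, and examine their other lineages. They show the effect of absence from the outset but cannot prove that it is intrinsic to B cells. Mb1-Cre provides earlier deletion and needs its own validation.

6. Limit the conclusion to the depletion measured. With protein still present, normal development could reflect either sufficient residual activity or a requirement already met. Repeat these checks for each allele, since readily excised genes with short-lived products may give strong phenotypes.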